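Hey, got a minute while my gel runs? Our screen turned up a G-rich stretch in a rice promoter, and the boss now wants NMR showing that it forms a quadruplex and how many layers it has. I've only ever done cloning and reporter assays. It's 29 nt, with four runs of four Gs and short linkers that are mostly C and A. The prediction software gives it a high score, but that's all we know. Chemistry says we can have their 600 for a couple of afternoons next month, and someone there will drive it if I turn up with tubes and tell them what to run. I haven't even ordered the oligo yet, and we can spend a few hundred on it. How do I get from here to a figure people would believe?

Aim for a 1D proton spectrum with and without potassium. Peaks at about 10.5 to 12 ppm are good evidence of a quadruplex, and each layer contributes four protons, so twelve suggests three layers and sixteen suggests four. Count by area, since peaks can overlap.

- Order now at 1 µmol scale, desalted, plus a control with the middle Gs of each run changed to T. Ask for at least 200 nmol of each.
- Wash each on a 3 kDa spin filter into water. Make 550 µL at about 0.2 mM with 10% D2O, saving some for the potassium-free spectrum.
- Include 20 mM potassium phosphate, pH 6.5, and 70 mM KCl. Heat at 95 °C for five minutes and cool overnight.
- On afternoon one, request 1Ds at 25 and 5 °C, with 256 to 512 scans, covering up to 16 ppm. Specify WATERGATE, because presaturation can erase these peaks.
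- On afternoon two, if you count fewer than sixteen, step the folded sample through pH 5.8, 5.0 and 4.5 without reheating. Linker Cs that pair on an outer layer can hide its signals near neutral pH by gaining and losing protons, so four layers may look like three, even when cold. Check that the other peaks persist, since acid can change the fold. Run a NOESY if the spectrum is clean and you can concentrate to 0.5 mM or more.

Sequences like yours often adopt several folds, giving extra peaks or a hump. That supports a quadruplex but won't count layers, so leave two weeks between sessions to try snap cooling or trimmed ends.

For the figure, stack the three spectra beside a circular dichroism trace, and call the layer count provisional until the peaks are assigned.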